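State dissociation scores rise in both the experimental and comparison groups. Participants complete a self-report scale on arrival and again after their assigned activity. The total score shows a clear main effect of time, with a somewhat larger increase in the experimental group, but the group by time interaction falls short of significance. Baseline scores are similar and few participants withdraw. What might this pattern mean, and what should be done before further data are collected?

The likeliest explanation is that the comparison activity also produces some dissociation, shrinking the contrast. Quiet, repetitive or visually monotonous tasks can do this, including watching a neutral nature video alone in dim light. The nonsignificant interaction leaves the added effect of the induction uncertain, and three possibilities are worth separating.

- If the comparison task is mildly dissociative, it should be replaced with something active and engaging, such as reading a factual article or doing easy puzzles, with the same room, lighting and duration.
- Repeated questioning or expectation may raise scores in everyone. Neutral study descriptions and filler items help reduce this.
- The study may be underpowered, or the total may dilute a specific effect. Check the confidence interval for the group difference, and explore depersonalization and derealization items separately from absorption items. Even reading can raise absorption, so a higher total need not mean detachment.

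Pause recruitment and pilot the current comparison task, an engaging alternative and a brief neutral conversation, with about 15 people each. A rise in detachment confined to the current task implicates that activity, whereas a rise in all three points to the questioning or setting. If detachment still rises in both groups after revision, strengthen the induction or use a counterbalanced crossover on separate days.

For the main study, preregister an analysis of post-activity scores adjusted for baseline, which is usually more powerful under random assignment. Detecting d = 0.5 with 80% power takes about 64 per group before that adjustment. Keep data from the revised procedure separate.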